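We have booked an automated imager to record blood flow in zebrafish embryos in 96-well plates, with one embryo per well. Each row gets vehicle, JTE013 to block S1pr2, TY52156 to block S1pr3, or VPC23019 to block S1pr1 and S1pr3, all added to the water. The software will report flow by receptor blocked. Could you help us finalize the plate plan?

Those targets are mammalian and would mislabel your rows. In zebrafish, limited evidence indicates that TY52156 (100 µM) selectively blocks S1pr1, VPC23019 (50 µM) blocks S1pr1, S1pr2, S1pr3a and S1pr5a, and JTE013 (50 µM) leaves S1pr2 overexpression unrescued. Run a validation plate first. Inject each zebrafish receptor's mRNA separately into one-cell embryos to produce reproducible defects. Cross every receptor with every drug and vehicle from 5.5 to 24 hours post fertilization, then compare the fractions affected. Assign a drug to one receptor only if it rescues that receptor's phenotype alone, and confirm hits genetically.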